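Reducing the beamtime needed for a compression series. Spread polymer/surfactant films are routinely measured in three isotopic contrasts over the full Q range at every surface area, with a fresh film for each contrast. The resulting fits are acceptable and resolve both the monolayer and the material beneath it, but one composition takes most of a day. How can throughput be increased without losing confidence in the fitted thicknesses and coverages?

Measure the full three contrasts only at a few key areas, and follow composition between them at low Q.

1. Choose about three states, such as expanded, just past collapse and fully compressed, and co-refine these for structure.
2. Elsewhere, measure at roughly 0.01 to 0.03 Å⁻¹ in null reflecting water with deuterated and contrast-matched surfactant. This gives both surface excesses in minutes, though the polymer needs longer counting and careful background treatment.
3. Validate first by truncating existing datasets and checking that the coverages agree within your tolerance. Also refit with coverage beneath the monolayer free in each contrast, allowing zero, since isotopic composition may change it even when two contrasts agree. Keep it shared unless the fit clearly improves, in which case quote coverages per contrast.

Low Q does not determine thickness, and the thin-film approximation weakens for thick layers. If you need thickness at every area, keep the most sensitive contrast over the full range, with the monolayer constrained. Overlay the pressure isotherms to check that the monolayers match.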